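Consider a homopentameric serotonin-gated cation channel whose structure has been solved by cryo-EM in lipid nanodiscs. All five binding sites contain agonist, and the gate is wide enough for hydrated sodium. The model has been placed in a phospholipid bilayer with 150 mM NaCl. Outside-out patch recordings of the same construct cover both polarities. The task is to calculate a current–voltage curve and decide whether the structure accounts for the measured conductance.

The gate is only part of the conduction path. Cations may reach it chiefly through lateral fenestrations between subunits, and an overly compact extracellular domain narrows these passages. Fixing the backbone at its deposited position can therefore depress inward current severalfold while leaving outward current plausible. The protein should relax before it is fixed.

Begin with 5 ns of backbone restraint at 5 kcal/mol/Å², a gradual release over 20 ns, and 25 ns of free equilibration. Then comes the essential stage, which consists of about four independent 1 µs trajectories with neither voltage nor backbone restraints. Tens of nanoseconds will miss the slow expansion. Distance restraints of about 0.25 kcal/mol/Å² keep serotonin bound.

Plot each domain's RMSD, pore hydration, and the pore, apical and fenestration radii. After all have leveled off, select at least two hydrated snapshots with representative fenestrations, without knowing their currents. Collapsed frames are unusable. If none stays open, restraining just the pore during relaxation is reasonable but untested.

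Restrain each backbone to its selected snapshot at 5 kcal/mol/Å² to prevent distortion by the field, and treat the deposited model likewise as a control. Apply 0, ±100 and ±250 mV through E = V/Lz, where Lz is the box height. Use at least three 150 ns replicates at each voltage, lengthening them when few ions cross. Current is net transferred charge divided by time. Compare the inward slope, the outward slope and their ratio with experiment.

To investigate unexpected rectification, classify passages as lateral or apical, and look for ions that enter the vestibule only to return through the pore. If the isolated transmembrane domain does not rectify, the omitted domains are implicated, though its conductance will be too high. Charge mutations along the suspected route provide an independent test.

Validation of this procedure is sparse. Expect some asymmetry to remain, and check for excessive outward conductance.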